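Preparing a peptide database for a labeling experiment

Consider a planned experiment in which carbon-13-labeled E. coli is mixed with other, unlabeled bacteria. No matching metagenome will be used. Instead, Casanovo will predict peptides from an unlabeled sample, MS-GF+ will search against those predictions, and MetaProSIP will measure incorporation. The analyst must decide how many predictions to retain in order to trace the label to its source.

A database entry is both a possible identification and a rival to other entries. Unfiltered Casanovo output from pure E. coli contains roughly ten non-reference peptides for each reference peptide, and raising the score cutoff removes mainly the former. When a permissive database is used for a labeled mock community, some variants share a reference peptide's mass, score higher, and claim its spectra. False discovery control does not undo these assignments.

The procedure is therefore to filter first. Predict peptides from material containing at most 5% carbon-13, and retain only scores above 0.99. Search against the retained sequences at a 1% spectrum-level false discovery rate, and then measure labeling.

Relative to a cutoff of 0.95, some peptides disappear, but the number of labeled reference-matching peptides rises by about a tenth overall. The improvement lies in attribution, since a spectrum may count as labeled under either sequence.

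Deleting variants afterward cannot achieve this when only top matches have been kept. For such mixtures, apply the 0.99 cutoff when constructing the database.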